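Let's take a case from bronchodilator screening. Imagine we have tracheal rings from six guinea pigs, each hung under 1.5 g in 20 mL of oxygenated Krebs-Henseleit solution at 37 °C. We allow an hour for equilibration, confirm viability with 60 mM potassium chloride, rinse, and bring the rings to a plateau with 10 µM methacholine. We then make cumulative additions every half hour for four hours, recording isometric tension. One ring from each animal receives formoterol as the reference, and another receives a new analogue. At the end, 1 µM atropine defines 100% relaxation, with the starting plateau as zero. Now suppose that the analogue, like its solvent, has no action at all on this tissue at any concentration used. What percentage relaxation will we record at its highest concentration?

Your transducer reports only force, so any tension lost between the starting plateau and the last addition will be scored as relaxation. With an inert analogue and solvent, that ring is effectively a time control, and the question is how well it holds its contraction for four hours.

The main possibility is fade through desensitisation, fatigue or a change in the tissue's own prostaglandin tone. Guinea pig trachea, however, is a tonic preparation that holds a strong muscarinic contraction for hours in warm, oxygenated Krebs solution, helped by a substantial receptor reserve. Most passive stress relaxation should also have occurred during equilibration. Some drift is plausible, but to resemble a convincing bronchodilator the ring would have to lose something like half its tone, which would be unusual in a healthy preparation.

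Methacholine could also be broken down. It is hydrolysed by acetylcholinesterase more slowly than acetylcholine and is largely resistant to butyrylcholinesterase, and your bath holds 200 nmol against one small ring. Since 10 µM lies towards the upper part of the concentration-response curve, modest depletion would cost little force. Atropine should therefore still produce a large fall at the end, giving a sound 100% reference.

I would expect you to record close to 0% relaxation, allowing roughly 10 to 20 percentage points of drift, more likely towards relaxation. The trace should be flat or slowly sloping, with no steps following the additions, and clearly different from the concentration-dependent response to formoterol. You would need a parallel solvent-only ring before attributing a small response to an analogue, but fade is unlikely to make this one look like an effective bronchodilator.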